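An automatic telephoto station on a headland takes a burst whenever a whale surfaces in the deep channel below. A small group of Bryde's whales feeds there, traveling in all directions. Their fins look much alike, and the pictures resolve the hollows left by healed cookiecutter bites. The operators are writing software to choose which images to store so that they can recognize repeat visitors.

The standard filter would store only nearby whales lying broadside with the fin fully exposed, but it would reject useful scar images. That filter derives from outline geometry: a fin's apparent length shrinks roughly with the cosine of the turn away from broadside. A hollow is seen through its relief, which can become clearer during the same turn, probably through shading. Angle therefore cannot stand in for scar readability, and a hidden fin says nothing about an exposed flank.

The software should consequently store any image with legible skin or fin detail, regardless of heading or range. Rank body images by focus (1, 4, or 9, best to worst) plus contrast (1, 3, or 9), treating 7 or less as good or excellent. Put angle and fin visibility in separate fields used only for fin matching. Within each burst, preserve each whale's best image per region, side, and angle.

No optimal angle is known. Before enabling deletion, follow recognizable hollows through complete bursts and see where this station stops resolving them.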